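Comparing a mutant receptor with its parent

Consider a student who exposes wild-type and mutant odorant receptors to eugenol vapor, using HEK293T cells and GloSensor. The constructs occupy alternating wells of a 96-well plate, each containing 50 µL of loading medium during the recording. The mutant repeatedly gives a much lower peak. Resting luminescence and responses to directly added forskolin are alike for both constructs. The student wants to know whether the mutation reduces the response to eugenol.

Compare the peaks in the ordinary way, and attribute the reduction to the mutation. For each construct, subtract its unstimulated trace from its stimulated trace and find the maximum. Average replicate wells, express the mutant as a percentage of wild type within each experiment, and report the mean and confidence interval across independent transfections.

A weak vapor response can be misleading when some cultures have been left under less medium than others. Although a shallow layer shortens the odorant's journey, it lowers the response, so uneven filling can imitate a defective receptor. Here both constructs were recorded under 50 µL. Neither was drained, and there is no volume difference to explain the gap. Their similar baselines and forskolin responses also indicate that the cells and reporter are working comparably. No volume correction or additional volume series is needed for this conclusion.

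The usual limits on interpreting a mutant still apply. A smaller peak may reflect lower surface expression, lower sensitivity or weaker coupling. Surface staining and a concentration series help to distinguish these possibilities.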